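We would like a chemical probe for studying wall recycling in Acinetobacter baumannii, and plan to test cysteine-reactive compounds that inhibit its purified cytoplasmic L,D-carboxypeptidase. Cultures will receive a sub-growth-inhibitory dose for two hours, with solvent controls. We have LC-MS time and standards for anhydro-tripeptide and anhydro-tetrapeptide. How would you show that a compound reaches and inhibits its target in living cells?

The natural choice would be to watch the apparent substrate rise and the product fall. But that product has a second origin, in the material being recycled. Whenever a treatment can change what enters a pathway, it can imitate a block inside it.

The periplasmic L,D-transpeptidase makes tripeptide stems in the wall, which later appear among the soluble fragments. It uses a catalytic cysteine, and your compounds will meet it before they reach the cytoplasm. Deleting either enzyme shifts the fragments toward tetrapeptide, so I suspect that inhibiting either would too. You might select a probe that never crosses the inner membrane.

Use UDP-MurNAc-tetrapeptide as the main readout, with the carboxypeptidase deletion as a positive control. When trimming fails, Mpl attaches the untrimmed peptide to UDP-MurNAc, whereas transpeptidase loss leaves this precursor undetectable. Also profile sacculi from treated cultures, because falling 3-3 links and tripeptide stems would indicate inhibition in the periplasm. Then compare compound with solvent in an ampG deletion, analyzing cells and supernatant. With fragment import blocked, a probe acting only on your target should no longer change anhydro-tetrapeptide, and any that still does is probably acting before import.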